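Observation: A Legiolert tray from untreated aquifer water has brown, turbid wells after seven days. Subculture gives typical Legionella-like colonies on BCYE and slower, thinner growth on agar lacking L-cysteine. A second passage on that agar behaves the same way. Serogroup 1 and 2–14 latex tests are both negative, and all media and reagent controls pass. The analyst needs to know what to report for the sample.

The customary response is to close the tray as a false positive, but both tests can wrongly exclude the same L. pneumophila isolate. Further passages will not help, since the weak growth can persist. Log "presumptive L. pneumophila, identification pending." Test well fluid by mip qPCR, or test a colony by duplicate MALDI-MS, requiring at least one score above 2.00. Identification by either confirms the species. If confirmation fails, try other positive wells and dilution trays before rejecting the sample. Without access to either method, leave the result presumptive.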